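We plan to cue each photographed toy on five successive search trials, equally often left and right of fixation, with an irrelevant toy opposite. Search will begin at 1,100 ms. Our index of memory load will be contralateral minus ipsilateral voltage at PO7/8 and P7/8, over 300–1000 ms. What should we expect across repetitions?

Inferring load from a late voltage can go wrong when an unexpected wave of different polarity enters the score. With photographs, a frontocentral negativity can fade over repetitions, and the resulting rise looks like mounting effort if it is called a late positive component.

That wave may well occur in your recordings. To mislead you, however, it must survive your subtraction, and activity that is independent of target side cancels. What remains is contralateral delay activity, which shrinks with repetition for photographs and shapes alike.

Expect a negative difference that is largest on the first presentation and then moves towards zero. Pool left and right targets, score it as planned, and read the decline in the usual way, as less reliance on visual working memory.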